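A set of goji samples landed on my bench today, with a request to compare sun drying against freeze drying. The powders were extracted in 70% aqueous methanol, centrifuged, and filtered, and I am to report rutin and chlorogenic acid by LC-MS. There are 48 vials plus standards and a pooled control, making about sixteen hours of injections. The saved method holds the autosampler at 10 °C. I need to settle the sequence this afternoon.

Goji and a long, cold queue make me pause, because the fruit is rich in zeaxanthin dipalmitate. In a concentrated pigment extract, that very apolar ester can lose much of its signal within hours at 10 °C, probably because it crystallizes. For that measurement I would use 20 °C and an antioxidant.

These vials, however, contain phenolics in aqueous methanol. The solvent leaves nearly all the carotenoid ester in the pellet, and my two analytes are polar compounds that stay dissolved at ordinary extract concentrations. The reason for warming the tray is absent, and cooling remains a sensible way to slow degradation and evaporation.

I will keep the saved method at 10 °C. As usual, I will randomize the two drying treatments across the sequence, start with a blank and the calibration series, and inject the pooled control after every eight samples. If the controls meet our normal limits, I will convert the areas to amounts per gram of dry fruit and compare the treatments. The run can start tonight.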